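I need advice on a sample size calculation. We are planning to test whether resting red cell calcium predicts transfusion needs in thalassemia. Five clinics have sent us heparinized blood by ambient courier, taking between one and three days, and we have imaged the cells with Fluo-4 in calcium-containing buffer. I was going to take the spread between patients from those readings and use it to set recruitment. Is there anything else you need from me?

I first need a spread that reflects patients alone. Yours may include transit damage, because warm heparinized cells lose ATP and become calcium-permeable. Journey length could then inflate the variance or mimic an association with clinics' transfusion habits. Recruiting more people would not remove that bias.

Switch every clinic to fully filled citrate-phosphate-dextrose-adenine (CPDA) tubes, promptly chilled and shipped at 4°C without freezing. This protects fuel and membranes, while the chelation has little effect on the later baseline. Healthy blood should accompany each consignment.

Experience across labs is mixed, and thalassemic cells may decline faster, so establish your own time limit. Measure patients and controls fresh and at 24, 48 and 72 hours, shaking intermittently. Accept delays only where stored/fresh stays close to 1 relative to your target effect. Otherwise, measure on site.

Wash and load with glucose and calcium, read at a fixed time on the equilibration plateau, and check hemolysis for loss of fragile cells. Then calculate recruitment from the spread in these new readings.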